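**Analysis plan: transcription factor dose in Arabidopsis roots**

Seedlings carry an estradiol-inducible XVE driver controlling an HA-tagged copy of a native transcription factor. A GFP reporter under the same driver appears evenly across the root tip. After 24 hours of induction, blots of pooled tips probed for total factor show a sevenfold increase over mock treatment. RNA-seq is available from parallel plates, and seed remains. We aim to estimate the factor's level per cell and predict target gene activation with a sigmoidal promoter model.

The only evidence of even expression comes from GFP, which is a different protein from the one being modelled. The factor could accumulate in a minority of cells and give the same blot. We will therefore measure its distribution before assigning any per-cell dose.

1. We will immunostain for HA in induced and mock root tips, matching seedling age, estradiol dose and timing to the blots. Everything else depends on this measurement.

2. We will segment nuclei on DAPI so that unstained cells are included, and record background-subtracted HA intensity without saturation.

3. If the population shifts as one, we will use sevenfold throughout. Otherwise, we will set a threshold from mock roots and calculate the responding fraction, f, in each seedling.

4. We will estimate the responders' ratio as R = [B − (1 − f)r]/f, where B is 7 and r is the other cells' level relative to baseline. For illustration, f = 0.3 and r = 1 give R = 21. The formula assumes similar cell sizes and baselines, which is only approximate in a root. Unnoticed weak induction in the other cells would inflate R, while unresponsive tissue contaminating the blot samples would lower it.

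5. We will bootstrap over biological replicates, vary the threshold, and compare R with the image intensities, bearing in mind that nuclear HA signal is not total factor.

6. We will run the promoter model at R and at r, weighting the outputs by f and 1 − f. A sigmoidal response to the mean dose can differ greatly from the mean response. Cell-autonomous target changes will also be diluted in the RNA-seq.

If staining fails, we will report sevenfold as a tissue average and present predictions across plausible values of f. Evidence for patchy accumulation under an even driver is narrow and does not establish how common it is, so our own images will decide whether a correction applies.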